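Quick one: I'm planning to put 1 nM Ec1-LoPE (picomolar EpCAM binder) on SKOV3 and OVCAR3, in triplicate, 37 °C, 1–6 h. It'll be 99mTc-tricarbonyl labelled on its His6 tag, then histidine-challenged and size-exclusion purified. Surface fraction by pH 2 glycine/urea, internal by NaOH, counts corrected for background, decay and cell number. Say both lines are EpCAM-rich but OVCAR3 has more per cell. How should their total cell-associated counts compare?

At 1 nM, a picomolar binder should occupy nearly all accessible EpCAM once binding approaches equilibrium. Both lines receive the same labelled preparation, so specific activity cancels, and counts per cell should follow receptor number.

That cancellation assumes both lines see similar free ligand concentrations. One millilitre at 1 nM contains about 6 × 10¹¹ molecules. At a rough 10⁶ sites per cell, 10⁵ cells would bind about a sixth of this, leaving ample excess, whereas 10⁶ cells could exhaust it. If both cultures exhausted the ligand, their counts would converge on the amount added, and dividing by cell number would not repair the comparison. This depends on seeding and volume, and is easily checked from the fraction of added activity bound.

The lines may also internalise and replenish EpCAM at different rates. Technetium tricarbonyl on a His-tag is largely retained after protein degradation, so uptake adds to the total over time. However, reversing the ranking would require SKOV3 to make up its whole receptor deficit through extra uptake within six hours. That is unlikely with a clear expression difference and the generally slow internalisation of EpCAM. Differences in acid-stripping efficiency merely move counts between the two fractions and cancel in their sum.

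OVCAR3 should therefore give higher total cell-associated counts per cell throughout, with both lines rising and then tending to level off. The ratio should roughly reflect accessible EpCAM, provided bound activity stays below about 20% of the input. If it exceeds that, fewer cells or a larger volume should be used before the ratio is interpreted. The comparison needs the corrected counts themselves, since normalising each line to its own maximum would erase the difference.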